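It seems obvious that if intense ultraviolet light induces no mutants in a Pseudomonas isolate, faint light will do no better. In fact a far lower dose can induce them strongly, probably because more cells survive to be counted. The general error is assuming that a response keeps rising with its stimulus.

Apply this to the following exercise.

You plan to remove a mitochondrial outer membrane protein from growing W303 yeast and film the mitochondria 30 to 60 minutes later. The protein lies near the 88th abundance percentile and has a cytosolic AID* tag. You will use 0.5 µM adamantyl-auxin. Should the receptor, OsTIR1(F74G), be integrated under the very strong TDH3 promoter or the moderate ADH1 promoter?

The solution starts by noticing that an abundant target tempts you to choose the most forceful setting untested, although output may turn downward before that setting is reached. Receptor level stands for ultraviolet dose, and protein destroyed for mutants recovered. Overshooting would leave working protein during filming and could conceal a defect.

The mechanisms differ, so checking cell survival won't diagnose this problem. Excess receptor may instead bind target and ubiquitin ligase separately, although that remains unproven.

Choose ADH1, at which receptor is already not limiting. TDH3 can leave more target after auxin and destroy more before it. With ADH1, proteins of this abundance can fall by about 90% in 30 minutes and over 95% in 60. Confirm this by measuring yours at both times.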